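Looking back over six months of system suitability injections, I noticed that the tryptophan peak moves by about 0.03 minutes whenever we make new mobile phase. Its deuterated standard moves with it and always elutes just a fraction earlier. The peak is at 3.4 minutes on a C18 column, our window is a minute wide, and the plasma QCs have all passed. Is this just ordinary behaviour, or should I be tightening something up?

That's ordinary behaviour, and nothing needs tightening. A shift of 0.03 minutes is under two seconds, or less than 1% of the retention time, and tiny differences in organic content or pH between mobile phase batches easily account for it.

The deuterated standard elutes slightly earlier because deuterated compounds usually interact a little less strongly with C18. The two peaks moving together, well inside your window and with passing QCs, is just what you want to see.

Note the usual variation in your suitability record so that nobody chases it later. I'd only investigate if retention began drifting steadily in one direction, the peak shape deteriorated or the QCs started to trend.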